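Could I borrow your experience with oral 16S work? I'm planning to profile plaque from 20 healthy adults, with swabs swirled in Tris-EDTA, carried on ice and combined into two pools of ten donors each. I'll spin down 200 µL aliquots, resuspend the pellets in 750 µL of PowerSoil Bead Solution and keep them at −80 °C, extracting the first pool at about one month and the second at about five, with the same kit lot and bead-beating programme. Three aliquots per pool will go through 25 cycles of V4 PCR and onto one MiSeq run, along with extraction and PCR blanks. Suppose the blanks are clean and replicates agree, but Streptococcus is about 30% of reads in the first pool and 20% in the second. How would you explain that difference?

The two pools differ both in time spent frozen and in who contributed to them, so each explanation needs sizing up.

Storage could matter if some organisms lost amplifiable DNA faster than others. Moving Streptococcus from 30% to 20% changes its ratio to everything else from 0.43 to 0.25, which requires a selective loss of about 40% over four extra months. At −80 °C, nuclease activity and chemical damage are negligible on that timescale, and the V4 target is short. Both pools undergo one freeze and thaw, and any cells that rupture release their DNA into the solution that goes on to extraction. Streptococci are also sturdy cells. A loss of that size is therefore implausible. An extraction batch effect is possible, but the shared kit lot and bead-beating programme should keep it well below ten points.

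Donor variation is much larger. Streptococcus can differ severalfold among healthy people, depending on the site swabbed, plaque maturity and recent brushing. With a rough between-person standard deviation of 10 to 15 points, two pools of ten would differ with a standard deviation of about five to seven points. Unequal plaque yields widen that further, because one or two heavy swabs can dominate a pool. Agreement among aliquots shows only that each mixture was measured reproducibly.

The likeliest explanation is that the pools had different compositions from the outset because they came from different people. The result is not evidence of freezer damage. Measuring a storage effect directly would require aliquots of the same pool extracted at both times.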